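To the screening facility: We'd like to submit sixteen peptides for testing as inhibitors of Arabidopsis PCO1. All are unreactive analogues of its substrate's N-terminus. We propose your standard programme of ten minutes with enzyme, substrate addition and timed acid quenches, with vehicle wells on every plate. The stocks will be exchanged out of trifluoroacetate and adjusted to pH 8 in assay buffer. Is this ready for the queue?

Thank you for preparing the stocks that way, as it removes our commonest concern, which is false inhibition from residual acid.

Our standard programme does, though, leave the enzyme alone with compounds designed to pass for its substrate. An enzyme that has bound such a compound may not be back in its starting state when the reaction begins, whereas the vehicle wells have had no such exposure.

Your enzyme's relative PCO4 can become several-fold faster after preincubation with unreactive mimics, to the point that an inhibitor reads as an activator. The cause is probably a conformational shift that survives displacement of the mimic. We can't assume that PCO1 does the same, but if so, we might send you an empty hit list from a set that contains inhibitors.

We'd like to run one pilot plate first. Please choose three analogues and send an unrelated peptide as well. We'll deliver each together with substrate in one block of wells, and preincubate it with enzyme in another, with vehicle controls in both. Priming should show up as a higher ratio to vehicle after preincubation, beyond any rise with the unrelated peptide. If the blocks agree, the standard programme can go ahead. If priming appears, we'll screen all sixteen premixed with substrate and report preincubation separately.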